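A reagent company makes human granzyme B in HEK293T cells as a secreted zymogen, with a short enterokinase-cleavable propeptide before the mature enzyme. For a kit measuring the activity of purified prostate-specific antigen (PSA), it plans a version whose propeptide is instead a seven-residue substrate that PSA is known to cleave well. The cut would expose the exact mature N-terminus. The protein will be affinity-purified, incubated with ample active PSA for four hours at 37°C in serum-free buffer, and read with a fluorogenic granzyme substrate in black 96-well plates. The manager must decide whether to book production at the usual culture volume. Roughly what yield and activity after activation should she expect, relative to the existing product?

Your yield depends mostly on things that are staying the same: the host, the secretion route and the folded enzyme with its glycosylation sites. That does not establish that the new precursor will reach the same folded state, however. Your successful production all involves a chain carrying the acidic enterokinase segment, and forecasting from it assumes that this segment is only a removable cap. For so short a peptide the assumption is natural, and reasoning gives no real warning of the exception.

The exception has been observed experimentally. With a PSA site alone in front of it, granzyme B tends to express much less well and show little or no activity after four hours with PSA. Keeping the acidic segment upstream of that site gives better expression and an activatable enzyme, and PSA's cut still exposes the mature end. The segment may help folding or presentation of the site, but the cause is unknown and the evidence too thin for a precise yield figure.

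Do not book production as planned. Expect substantially lower yield and probably little or no activity. Rebuild the construct as signal peptide, enterokinase propeptide, PSA site and mature enzyme, and measure yield and activity with and without PSA in one small transfection before choosing the volume.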